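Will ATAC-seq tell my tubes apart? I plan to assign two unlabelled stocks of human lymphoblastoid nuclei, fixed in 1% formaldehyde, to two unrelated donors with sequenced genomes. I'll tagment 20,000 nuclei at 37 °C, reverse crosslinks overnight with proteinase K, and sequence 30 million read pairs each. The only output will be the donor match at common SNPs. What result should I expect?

Best answer: The usual fear is that crosslinks will block PCR, but your overnight reversal deals with that. More interesting is that you're applying a fresh-sample setting to treated material, which can leave it performing below its best. Fixed nuclei do give only about two-thirds as much transcription start site enrichment at 37 °C as at 55 °C, and yours may well show that.

It can only mislead you, though, if the conclusion depends on how strongly reads pile up at promoters. Yours depends on the bases within the reads. Temperature shifts where the transposase inserts, but cannot give one donor the other's alleles, and background reads carry genotypes too. At that depth you should cover thousands of informative SNPs. Tagment at 37 °C for the normal 30 minutes, and expect a clear match for each tube.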